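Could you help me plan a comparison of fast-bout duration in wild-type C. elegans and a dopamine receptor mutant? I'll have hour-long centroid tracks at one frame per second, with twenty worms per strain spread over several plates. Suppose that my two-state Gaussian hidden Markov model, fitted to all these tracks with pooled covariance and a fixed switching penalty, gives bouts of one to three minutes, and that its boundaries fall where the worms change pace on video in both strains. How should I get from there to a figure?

Keep your Gaussian model and build the figure from its labels.

In worm centroid tracks at this frame rate, experience says to expect Gaussian states that last only seconds, and that is the occasion for turning to Student's t emissions. Your bouts last minutes, and their boundaries agree with the video in both strains. The model is already finding the behavior you want to measure, so you can proceed in the ordinary way.

1. Freeze the features, fitted parameters and switching penalty. Use that one model for both strains, so that "fast" has the same definition throughout.
2. Take the decoded state sequence for each worm, treating each continuous track as a separate sequence.
3. Merge consecutive frames with the same label into bouts. At one frame per second, the number of frames in a bout is its duration in seconds.
4. Mark bouts that touch the start or end of a track as incomplete. Their observed lengths are lower bounds on their true lengths.
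5. Summarize each worm by its median fast-bout duration. Use a Kaplan-Meier estimate to include bouts cut off by the end of a track, and omit bouts whose beginning you didn't see. Also calculate the fraction of tracked time spent in the fast state.
6. Compare strains using these per-worm summaries, with plate as a grouping factor. Successive bouts from one animal are not independent replicates.
7. Plot one point per worm, and show the difference between strains with its confidence interval. Add a few representative speed traces shaded by state, so that readers can see what a bout looks like.

In the methods, give the frame rate, features, Gaussian emissions, pooled covariance and switching penalty, and mention the agreement with video. Then report the strain difference from the segmentation you have.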